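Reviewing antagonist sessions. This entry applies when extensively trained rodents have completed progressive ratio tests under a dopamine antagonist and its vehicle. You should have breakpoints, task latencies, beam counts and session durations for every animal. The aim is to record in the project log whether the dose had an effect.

Task scores come from rehearsed, cued actions, whereas beam counts also come from spontaneous movement, which can weaken at lower antagonist exposure.

1. Predict each separately, because activity may fall while breakpoint holds.
2. Compare each beam's breaks per minute with vehicle, because session lengths vary.
3. Do this even when latencies look normal, because collecting rewards is also rehearsed.
4. Log reduced rates as a drug effect, because intact performance does not cancel them.
5. Recheck under each new regimen, because this ordering rests on limited evidence and can change.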